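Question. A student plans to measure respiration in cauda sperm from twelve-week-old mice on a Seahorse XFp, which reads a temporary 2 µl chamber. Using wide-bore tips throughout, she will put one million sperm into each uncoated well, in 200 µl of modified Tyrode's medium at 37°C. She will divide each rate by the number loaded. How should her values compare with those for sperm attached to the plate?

Model answer. Pipetting damage is the obvious concern, but her wide-bore tips guard against it. More important, the sensor encloses only part of a vessel throughout which the sample can move. Any such measurement registers just the share that happens to be inside.

Attached sperm stay beneath the probe, whereas only 2 parts in 200 of her swimmers will be there. She will record a faint signal from 10,000 cells and credit it to a million. Her rates, if distinguishable from the blanks, will be about a hundredfold too low, making healthy sperm appear almost inert.

She need not attach them. She should load about 8 × 10⁶ per well, which puts 80,000 in the chamber. Despite the crowding, oxygen recovers when each three-minute reading is preceded by two minutes of mixing and one of waiting, and both respiration and acidification remain stable. Afterwards she should mix each well, count a 10 µl sample, and divide the rate by (sperm per µl × 2 µl).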